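In *Bacillus subtilis* lacking the RNA-degrading enzyme RNase J1, cuts made by the nuclease EndoA or the self-cleaving glmS ribozyme appear two nucleotides too far downstream in 5′-monophosphate sequencing. Calling the first nucleotide after the cut +1, you see essentially nothing at +1 and a clear peak at +3. Reading that peak as the cut gives the wrong position and end chemistry.

Both cuts leave 5′-hydroxyls, which this ligation-based method cannot capture. The likely explanation for +3 is that an unidentified activity trims hydroxyl ends, leaving a monophosphate, although it might also trim other ends. One EndoA cut can also give peaks shifted by four or more nucleotides, depending on the downstream bases.

Check your existing data first by comparing +1 and +3 at glmS and expressed EndoA recognition sites. A workable peak threshold is more than 10 reads per million coding-sequence reads and 7.5 times the 90% winsorized mean of the downstream 50 nucleotides, skipping the nearest two. If +1 dominates, apply no correction at those sites. If no peak appears, the check is uninformative, so test expression and cleavage with the method below. If +3 or a later position dominates, locate suspect cuts independently:

1. Use end-enriched RNA sequencing (Rend-seq), with 25 seconds of fragmentation and 15–45-nucleotide fragments. It captures 5′ ends by cDNA circularization and recovers the +1 ends that ligation misses, but cannot identify their chemistry alone. Shifted ends can appear too, so don't count every peak as a cut.
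2. For confirmation, map the upstream fragment's 3′ end by Rend-seq, including T4 polynucleotide kinase dephosphorylation, in a strain lacking PNPase, RNase R, RNase PH and YhaM. This end stays at the cut. Both this strain and RNase J1 mutants show EndoA cleavage not seen in wild type.

If Rend-seq is unavailable, first try phosphorylating the RNA before 5′ ligation, and verify that this recovers +1 at glmS.

Deleting EndoA removes its original and shifted ends. The glmS shift persists when EndoA, RNase Y, III or J2, YlbF or RppH is also missing. Whether the shift occurs at other hydroxyl ends, with RNase J1 present, or in related bacteria isn't established. In those cases, compare monophosphate peaks with independently located cuts instead of automatically subtracting two nucleotides.

The usual reading is right at RNase Y or III sites where the 5′-monophosphate peak abuts a 3′ end mapped in the four-enzyme mutant. A small offset within a gene also doesn't change which gene was cut. When you need the exact position and have no abutting pair, confirm the cut independently before assigning it.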